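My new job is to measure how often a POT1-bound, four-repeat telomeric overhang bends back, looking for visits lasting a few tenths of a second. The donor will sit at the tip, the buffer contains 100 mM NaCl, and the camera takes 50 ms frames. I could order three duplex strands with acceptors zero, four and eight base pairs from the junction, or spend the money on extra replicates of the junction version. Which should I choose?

Camera speed is the obvious worry, but each visit of interest will fill several frames.

What bothers me more is counting arrivals with a detector at one spot, when I haven't established the destination. Anything arriving off to one side gives a weaker signal and may never cross the counting threshold. Replicates simply repeat that loss.

My detector is the acceptor, and with POT1 the tip's closest approach lies inside the duplex. Junction labelling will shrink the excursions, so I risk undercounting them and describing mobile molecules as extended.

I'll order the three strands, since a low junction signal can coexist with looping. With a Förster radius near 5.4 nm, just 2 nm separates efficiencies of 0.4 and 0.9, so a small relocation matters. I'll run all three in the same buffer, each with and without POT1, and read hundreds of traces one by one. After checking that spikes persist without free protein, I'll report each dynamic fraction and take my rates from the position with the widest reproducible swing.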